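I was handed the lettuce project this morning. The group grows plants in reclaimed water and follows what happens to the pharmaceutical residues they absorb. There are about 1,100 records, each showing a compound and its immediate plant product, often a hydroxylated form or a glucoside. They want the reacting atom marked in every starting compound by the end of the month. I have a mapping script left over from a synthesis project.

My old script calls RXNMapper, but can I reuse it? These records never list the sugar donor or oxygen source. Faced with unexplained product atoms, it may reassign existing ones to them, which is probably why it yields around threefold more half-right labels than maximum common substructure alignment on metabolic pairs. That says nothing against it for balanced synthesis, and LocalMapper keeps up with substructure alignment here.

So I will standardise charges and tautomers and find the shared substructure first. When the product contains the whole parent, I will mark whichever atom acquired a neighbour, catching glutathione adducts beforehand because their bond orders may shift. When a piece leaves, I will mark its carbon at the cut, or the retained neighbour if a heteroatom leaves. Esters get the carbonyl carbon. Symmetric partners count too, and everything else gets my personal review.

I cannot assume the ranking holds for plants. I will annotate 140 random records blind, keep exact, partial and neighbour-only scores apart, and trace the oxygens in every partial match.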